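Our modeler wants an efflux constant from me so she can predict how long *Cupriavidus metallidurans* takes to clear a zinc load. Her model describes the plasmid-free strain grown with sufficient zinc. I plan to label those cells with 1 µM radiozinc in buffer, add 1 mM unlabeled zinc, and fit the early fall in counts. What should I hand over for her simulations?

The 1 mM chase stands out, given that these cells are zinc-replete and have no resistance plasmids. In buffer, their initial net tracer loss is about 40% slower at that dose than at 0.1 mM, and her clearance predictions would inherit the difference.

I'll label for 20 minutes at 1 µM, chase for 20 minutes at 0.1 mM, and fit the early decline in the fraction retained. Counts alone won't give her total zinc export. I'll send the value as a net tracer-loss rate at 0.1 mM and ask her to model it as such.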